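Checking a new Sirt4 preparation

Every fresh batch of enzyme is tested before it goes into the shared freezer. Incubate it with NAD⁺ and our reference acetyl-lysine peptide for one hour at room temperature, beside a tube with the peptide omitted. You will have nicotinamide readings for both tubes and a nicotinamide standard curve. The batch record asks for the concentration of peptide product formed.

Nicotinamide appears when Sirt4 cleaves NAD⁺, ahead of acyl removal. Hydroxymethylglutaryl peptides provoke additional cleavage without deacylation, inflating product estimates roughly 2.5-fold despite blanking. Our reference peptide is acetylated, so the usual one-to-one conversion applies.

1. Convert both readings with the standard curve, because the record requires concentrations.
2. Subtract the peptide-free value, because some NAD⁺ breaks down regardless of substrate.
3. Enter the difference as deacetylated peptide without further adjustment, because Sirt4 releases about one nicotinamide per acetyl group removed.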